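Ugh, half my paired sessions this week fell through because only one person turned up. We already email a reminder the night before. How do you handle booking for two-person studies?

I'd book three people for each two-person slot and have a solo task ready for whoever is spare. If each person turns up 70% of the time, booking two gives you a pair in only 49% of sessions, which is about what you're seeing. Booking three raises that to 78%, and four to 92%. Pay or credit everyone who arrives, say in the advert that they may do either task, and check that your ethics approval covers this. If all three arrive on time, pick the pair at random.

A few other changes help too.

- Ask for an active confirmation. Make your evening email require a reply by a set time, and offer unconfirmed places to a waiting list.

- Send a text two or three hours beforehand, with directions, a contact number and an easy way to cancel. Mention that another participant can't take part without them.

- Book only a few days ahead, since distant bookings are more easily forgotten. Check whether this week's failures clustered in early mornings, on Friday or around coursework deadlines, and drop those slots.

- Keep a standby list of people who work or study nearby and can come within ten minutes. A small bonus for punctual arrival is also worth trying.

If you have the space and equipment, booking five or six people at once and forming pairs from whoever arrives is more efficient, because you never have more than one person left over. If partners needn't be strangers, asking people to sign up with a friend is simpler still, though friends interact differently, so avoid switching to that midway through a study. If they needn't share a room, an online waiting room that pairs people as they arrive is a good fallback.

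For this week's stranded participants, offer priority rebooking as long as they haven't seen the task. They've already shown that they turn up, so try booking them with each other.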